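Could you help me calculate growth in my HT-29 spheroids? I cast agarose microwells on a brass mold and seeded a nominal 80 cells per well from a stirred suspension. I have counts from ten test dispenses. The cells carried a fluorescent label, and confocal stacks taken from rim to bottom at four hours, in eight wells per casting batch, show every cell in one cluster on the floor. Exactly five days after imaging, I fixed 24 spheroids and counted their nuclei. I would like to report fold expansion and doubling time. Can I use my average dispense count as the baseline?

Yes, you can. The delivered count becomes a poor baseline when pulling out a mold roughens the agarose and cells lodge on the walls, where they can stay for days while the others form a convincing spheroid. Your stacks cover the whole depth of the wells in every casting batch, and all the cells are in the cluster. Delivery and collection therefore agree, and the ordinary calculation applies.

1. Average the ten test dispenses and call the result N0. Use this measured value in place of the nominal 80, and calculate its standard deviation to describe how much delivery varies.

2. Take the four-hour imaging session as time zero. The growth interval, t, is then 120 hours.

3. Average the nuclear counts of the 24 fixed spheroids and call the result Nt. Apply the same counting rules throughout, taking care that a nucleus spanning several optical sections is counted once.

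4. Calculate fold expansion as Nt/N0 and the number of population doublings as log2(Nt/N0).

5. Calculate doubling time as t divided by the number of doublings. Describe it as a net average over five days, since two time points cannot separate division from death or reveal whether growth slowed.

6. If you repeat the experiment with independent cultures, calculate a doubling time for each and summarize across them. Spheroids from one suspension describe variation within that run.

7. Report the nominal seeding number, the delivered count and the final count, with standard deviations, sample numbers and times for the measured values. Add a sentence stating that full-depth imaging at four hours showed no cells outside the aggregates.

Your baseline needs no adjustment, and you can keep using the brass mold. The data you already have are enough to finish the calculation.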